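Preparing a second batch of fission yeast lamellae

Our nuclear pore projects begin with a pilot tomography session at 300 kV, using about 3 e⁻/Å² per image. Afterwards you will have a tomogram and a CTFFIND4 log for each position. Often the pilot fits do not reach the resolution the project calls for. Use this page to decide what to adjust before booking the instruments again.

1. Keep the exposure. Within about 1–9 e⁻/Å², added dose improves confidence scores but barely extends untilted fits.
2. Plot fitted resolution at zero lamella tilt against local tomogram thickness, because thicker areas fit less far, probably through defocus spread.
3. Mill to the thickness where the plot meets your goal, since thinning is the likeliest remedy. Staying under 180 nm is a rough starting rule.
4. Remeasure thickness and fitted resolution afterwards, because the evidence is only correlational and a better score does not mean finer resolution.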